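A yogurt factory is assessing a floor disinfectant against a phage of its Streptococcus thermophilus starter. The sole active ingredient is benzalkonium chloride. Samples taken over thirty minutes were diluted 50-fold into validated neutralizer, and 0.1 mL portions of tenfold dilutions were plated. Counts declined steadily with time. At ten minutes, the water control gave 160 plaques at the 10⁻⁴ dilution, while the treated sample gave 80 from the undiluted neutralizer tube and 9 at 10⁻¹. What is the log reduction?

Let the reaction contain T infectious units per mL. Neutralization leaves T/50, a further dilution d leaves Td/50, and plating v mL delivers Tdv/50 units. Each makes one plaque, so a count P gives T = 50P/(vd).

A ratio of titers measures survival provided that treatment leaves the number of phages per unit unchanged. If survivors gather into clumps of k, the apparent reduction gains a false log₁₀(k). That is a concern with polymeric biguanide, or when titers rebound or dilutions disagree.

Here the only active ingredient is benzalkonium chloride, a quaternary ammonium compound that gives consistent inactivation curves. The counts in hand agree with this, since they decline steadily and 80 to 9 is about tenfold. The ordinary calculation therefore applies.

The control titer is 50 × 160/(0.1 × 10⁻⁴) = 8 × 10⁸ PFU/mL.

The treated titer is 50 × 80/(0.1 × 1) = 4 × 10⁴ PFU/mL.

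Their ratio is 20,000, and its logarithm is 4.3. Report 4.3 logs of inactivation for this phage in this run, which exceeds the usual four-log requirement.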